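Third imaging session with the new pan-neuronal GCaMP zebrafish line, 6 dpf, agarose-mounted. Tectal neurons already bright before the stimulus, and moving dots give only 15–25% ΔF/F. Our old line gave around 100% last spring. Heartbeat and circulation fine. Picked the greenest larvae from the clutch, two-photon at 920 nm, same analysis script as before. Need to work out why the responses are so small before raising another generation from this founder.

Picking the greenest larvae is my likeliest mistake. That selects for very high expression, which buffers calcium, or for high resting calcium, and either shrinks ΔF/F. A normal heartbeat doesn't tell me the neurons are healthy.

First I'll check the existing movies. Assuming the sensor is cytosolic, filled nuclei and smaller responses in the brightest cells would support overexpression. I'll also check for saturated pixels and redo a few cells by hand with the dark offset subtracted, since the old script may be including bright neuropil in the baseline.

Next session I'll compare about five each of dim, medium and bright siblings, plus the old line if available. I'll match depth and power, allow 15 minutes to settle, and start scanning a minute before the dots appear. If dimmer siblings respond well, expression is the problem. If the old line is also weak, I need to check the rig, especially dot contrast, screen position and display light reaching the detector. A recording with the laser shuttered and the display on will reveal any leak.

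I'll hold off raising this generation until then. If dimmer larvae respond well, I'll raise those and outcross toward a single insertion, looking for about 50% positive offspring. If all are weak while the old line works, I'll screen other founders by response size.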